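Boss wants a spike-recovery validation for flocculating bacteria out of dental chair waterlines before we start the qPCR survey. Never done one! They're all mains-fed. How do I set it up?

Spike whole cells into real, non-autoclaved chair water and compare recovery with the same spike extracted directly. Capture varies by species, so use your survey target with background subtracted. An organism unlikely to be present, such as Bacillus subtilis, suits a process control.

Pool water from a few chairs and quench chlorine with sodium thiosulfate (about 20 mg/L). Check for dosed disinfectants, since silver or peroxide products need their own neutralizer.

Lanthanum, if that's your flocculant, can work in autoclaved mains water yet fail in fresh, probably from low alkalinity. Supplies differ, so first compare 0, 10 and 20 mM sodium bicarbonate (20 mM is 1.68 g/L), added before 0.2 mM lanthanum chloride.

Split into survey-sized volumes, say 100 mL. Run triplicates unspiked and with 10^4 and 10^6 cells, plus a sterile water blank. Repeat on three days with different chairs.

Percent recovery is 100 × (spiked minus unspiked copies) / direct-spike copies. Agree on criteria first, with a consistent 30% or better being reasonable. Test extracts at 1:10 for inhibition, and keep supernatants to trace losses.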